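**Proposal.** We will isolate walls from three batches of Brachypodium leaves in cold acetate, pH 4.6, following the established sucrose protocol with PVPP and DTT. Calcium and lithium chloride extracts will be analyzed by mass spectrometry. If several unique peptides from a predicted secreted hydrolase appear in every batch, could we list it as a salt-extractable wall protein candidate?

**Review.** Homogenizing plants in acid invites a question about oxidation, since it mixes enzymes with their substrates where some protective agents work poorly. Mature Marchantia browns so heavily under these conditions that it needs 10 mM TCEP with 20 mM DTT and PVPP from the outset, and gel filtration is no cure. That trouble requires a susceptible tissue, however, probably one combining wall-retained phenolics with abundant oxidizing enzymes.

Your material is Brachypodium leaf, which is known to extract cleanly by the standard procedure, even though its total phenolics resemble Marchantia's. There is no reason to alter the buffer. Repeated detection of unique peptides, together with predicted secretion, would support the candidate status you propose. Run the three batches as written and report the hydrolase on that basis.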